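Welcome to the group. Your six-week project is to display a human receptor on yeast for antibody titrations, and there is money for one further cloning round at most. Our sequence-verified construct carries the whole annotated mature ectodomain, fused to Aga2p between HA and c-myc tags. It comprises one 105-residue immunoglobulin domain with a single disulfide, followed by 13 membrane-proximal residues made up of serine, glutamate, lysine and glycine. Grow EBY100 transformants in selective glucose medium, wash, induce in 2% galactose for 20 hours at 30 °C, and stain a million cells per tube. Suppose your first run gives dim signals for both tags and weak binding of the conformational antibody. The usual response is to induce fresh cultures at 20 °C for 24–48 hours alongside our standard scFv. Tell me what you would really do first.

Dim signals for both tags suggest that little fusion protein reaches the cell wall. Weak antibody binding would follow from that alone, so it is not separate evidence of a damaged epitope.

The nascent chain enters the yeast endoplasmic reticulum, where it must fold, form its disulfide and pair through Aga2p with Aga1p. Strong induction at 30 °C can outpace those steps, leaving protein to be retained and degraded. Cooling slows synthesis and stabilises marginal folds, so it addresses a plausible cause.

The construct boundaries deserve scrutiny before that is accepted. A truncated domain would not be rescued by cooling, but the whole annotated ectodomain is present and sequence-verified. The membrane-proximal stretch contains no cysteine to scramble disulfides and no hydrophobic patch to attract chaperones, so it should behave as a soluble linker. Its lysines might be clipped by a yeast protease, but in the standard orientation that would remove c-myc while leaving HA and the domain anchored, which is not the pattern described. Trimming it would spend the only cloning round without evidence.

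Yeast glycans could obscure the antibody epitope, but would hardly dim both flanking tags. Dependence on a partner chain cannot be excluded, though nothing stated points to it. Glucose carryover is unlikely after washing, and poor galactose, unhealthy cells or weak staining reagents would show up in the standard scFv. If that control is bright while the receptor remains dim after cooling, there will be a sound reason to reclone and most of the six weeks in which to do it.

The usual response is the right one, with high confidence as a first step and moderate confidence as a cure. Fresh cultures should be induced at 20 °C alongside the scFv and stained for both tags and the conformational epitope at 24 and 48 hours.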